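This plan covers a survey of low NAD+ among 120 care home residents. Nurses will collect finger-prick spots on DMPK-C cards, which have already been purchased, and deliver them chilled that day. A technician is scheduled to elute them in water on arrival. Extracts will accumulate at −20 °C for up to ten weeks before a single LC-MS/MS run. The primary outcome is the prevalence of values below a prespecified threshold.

Each 50 µL of eluate, containing labelled internal standard, will receive 100 µL of acetonitrile before entering the freezer. Freezing alone is insufficient: although cards lose NAD+, their water eluates can gain enough to double the reading, hiding deficient residents and understating prevalence.

Any tube frozen without solvent will be classed as uninterpretable, however healthy its value looks, and that resident will be resampled. Because supporting evidence is limited and losses remain possible in acetonitrile, we will first confirm that ten-week extracts, including low-NAD+ samples, stay within 85–115% of their initial concentrations.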